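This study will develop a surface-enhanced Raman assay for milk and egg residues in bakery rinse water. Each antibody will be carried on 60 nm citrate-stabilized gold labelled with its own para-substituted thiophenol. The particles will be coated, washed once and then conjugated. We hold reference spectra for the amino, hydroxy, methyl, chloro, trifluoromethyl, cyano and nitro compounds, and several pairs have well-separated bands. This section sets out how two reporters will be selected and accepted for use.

Candidates will be ranked by the Hammett constant σp before their spectra are compared. Citrate gold stays dispersed through negative surface charge, which falls as thiols displace citrate. Electron-withdrawing substituents, with positive σp, limit that loss. Donors such as hydroxy and amino cause precipitation despite their polarity, so a pair chosen for band separation alone could be lost before conjugation.

**Ranking.** The order is nitro (0.78), cyano (0.66), trifluoromethyl (0.54), chloro (0.23), methyl (−0.17), hydroxy (−0.37) and amino (−0.66). The last two will be excluded. Methyl will also be set aside because failure begins near −0.2. That boundary rests on limited evidence and may move with dose, pH or particle size.

**Spectral selection.** We will take the two highest-ranked compounds with distinguishable bands, which are nitro at 1336 cm⁻¹ and cyano at 2225 cm⁻¹. Trifluoromethyl is the reserve, subject to checking its overlap with nitro in single-tag spectra.

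**Preparation.** For each fresh batch, 1 mL of colloid (2.6 × 10¹⁰ particles) will be buffered to 2 mM borate, pH 8.5. It will receive 2 µL of 2 mM reporter in acetonitrile, along with dithiobis(succinimidyl propionate) for covalent antibody attachment. We will vortex, rotate for five minutes at room temperature, centrifuge for ten minutes at about 5,500 rpm as appropriate for the rotor, and resuspend in 1 mL of 2 mM borate. An uncoated control will be handled identically.

**Acceptance.** Batches will be judged after resuspension, since marginal coatings may survive until spun. A batch passes if it remains red and its absorbance near 539 nm matches the control. Violet colour or black sediment means rejection. We will favour zeta potentials closest to the uncoated value, about −50 mV. Neither sizing nor electron microscopy will decide acceptance, because sizing misses settled aggregates and drying for microscopy creates new ones.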